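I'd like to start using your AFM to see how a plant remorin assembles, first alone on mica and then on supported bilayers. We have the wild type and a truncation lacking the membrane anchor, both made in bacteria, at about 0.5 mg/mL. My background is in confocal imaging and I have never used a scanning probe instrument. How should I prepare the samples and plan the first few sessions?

Plan on three sessions, all in liquid using tapping or PeakForce mode: protein on mica, bare bilayers, then protein on bilayers. Book half a day each, with hands-on training first. Beforehand, gel-filter both proteins if possible, and spin them just before use.

For the first session, dilute to 1, 5 and 20 µg/mL in filtered 20 mM HEPES, pH 7.4, with 150 mM KCl. Put 50 µL on freshly cleaved mica for ten minutes, then rinse. Image buffer alone first. Use a soft probe, around 0.1 N/m, with minimal force and 1 to 2 µm scans at 1 to 2 lines per second. If nothing sticks, lower the salt or add 5 mM magnesium chloride.

Blobs seen only with the wild type could be protein or bacterial lipid carried by its anchor, since the truncation would lose both. If you see them, especially merging, check chloroform/methanol extracts of both preps by thin-layer chromatography. If lipid is present, repurify both with an on-column CHAPS wash, remove the detergent and recheck before comparing them.

Next, fuse sonicated vesicles at 0.2 mg/mL onto mica with 2 mM calcium for 30 minutes. Rinse thoroughly without calcium and never let the surface dry. Practise with DOPC, then include about 15% PS, 5% PI4P and 15% sitosterol, since remorins favour anionic lipids and sterol. Expect a flat surface with occasional holes 4 to 5 nm deep. Your confocal is useful for checking fluidity by FRAP.

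Finally, image one area before and after adding 0.1 to 1 µM protein, using separate bilayers for each construct. Trust heights over widths, which the tip broadens, and remember that bacterial protein lacks any native S-acylation, so binding may be weaker.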